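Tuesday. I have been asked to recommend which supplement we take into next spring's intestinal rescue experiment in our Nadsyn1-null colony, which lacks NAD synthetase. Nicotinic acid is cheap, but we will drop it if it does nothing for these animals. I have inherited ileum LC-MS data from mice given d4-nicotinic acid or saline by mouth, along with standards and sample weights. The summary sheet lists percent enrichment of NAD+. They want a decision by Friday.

These enrichment figures arise only when the dosed ring ends up in NAD+. However, BST1 can replace that ring on nicotinic acid riboside with endogenous nicotinamide, giving nicotinamide riboside, which needs no synthetase. I could therefore reject a supplement that works.

I will recalculate absolute concentrations and base my recommendation on dosed minus saline total NAD+, with its confidence interval. If unlabeled NAD+ accounts for a gain, I will look for increased labeled nicotinic acid riboside and unlabeled nicotinamide riboside to support exchange. Any benefit will need rechecking at dietary doses.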